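Seeing no growth on a yeast two-hybrid plate, you might decide that two proteins don't bind. But growth also requires enough of each protein to be present. When one is rapidly broken down, binding can go unreported, probably for lack of material.

Or consider screening T cell receptors by whether tumour cells make the T cells multiply. Some rejected receptors support killing perfectly well, possibly because division needs extra stimulation that tumours seldom supply. Each screen imposes a condition that a real positive need not meet.

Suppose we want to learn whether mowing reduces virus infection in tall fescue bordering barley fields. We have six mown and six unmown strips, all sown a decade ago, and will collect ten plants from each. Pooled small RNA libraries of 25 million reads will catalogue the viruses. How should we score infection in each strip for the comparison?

Scoring from the libraries would impose an extra condition too. The plant must be infected, and its silencing system must also produce enough viral fragments, just as the T cell must both recognise and divide. Long-infected plants may silence weakly, although the explanation is unsettled. We would undercount, and uneven misses could create or conceal a benefit of mowing.

A strip can look negative by deep sequencing when most or all of its sampled plants are RT-PCR positive. Abundant reads next door give you no detection limit. So set aside RNA from each plant, and run RT-PCR for every candidate virus on all twelve pools, with controls and product sequencing. Test individuals from every pool that amplifies, including those the libraries missed, and score each strip as positives out of ten.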